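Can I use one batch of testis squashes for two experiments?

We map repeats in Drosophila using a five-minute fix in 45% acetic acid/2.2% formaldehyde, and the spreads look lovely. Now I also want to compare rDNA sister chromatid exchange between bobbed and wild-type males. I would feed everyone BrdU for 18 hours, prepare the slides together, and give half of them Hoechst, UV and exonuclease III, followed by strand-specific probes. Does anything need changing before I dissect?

Yes, split the testes before fixation. Your present recipe is fine for heat-denatured mapping slides, but **fix the exchange samples in 13% acetic acid/4% formaldehyde for 4–5 minutes**. Mix 620 µL water, 130 µL glacial acetic acid and 250 µL 16% formaldehyde.

Your second experiment is CO-FISH, in which each probe should mark just one sister unless an exchange occurred. With 45% acid, even your short fix can let probes hybridize regardless of BrdU. The acid probably introduces breaks that allow exonuclease III to chew away the strand you meant to keep. You then get misplaced signal that can fake or hide the events you are counting, however lovely the morphology looks. Treating both genotypes alike does not guarantee that the error cancels.

This advice rests on hands-on experience, and the effect has not been quantified, so check your own preparation. Leave BrdU out for some males and change nothing else. Expect virtually no probe signal. If you get some, titrate the acid downward until it disappears while the spreads stay scorable, and only then compare genotypes.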